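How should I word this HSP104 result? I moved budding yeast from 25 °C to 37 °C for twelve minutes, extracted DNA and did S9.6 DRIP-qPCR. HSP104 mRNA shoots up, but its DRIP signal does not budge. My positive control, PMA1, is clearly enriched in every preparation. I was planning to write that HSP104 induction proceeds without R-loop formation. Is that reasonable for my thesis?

Hold off on that sentence. DRIP can overlook hybrids at a gene that has just fired, even while PMA1 works. They probably come apart during extraction, although direct evidence is sparse.

Test it with R-ChIP. Heat shock cells expressing FLAG-tagged RNase H1 and, before spinning them down, crosslink with 1% formaldehyde for ten minutes at 37 °C. Quench, lyse, sonicate, collect on anti-FLAG beads and quantify HSP104 as percent input. Enrichment over unshifted cells, a heat-shocked empty-vector strain and an intergenic amplicon would be indirect evidence that hybrids do form.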